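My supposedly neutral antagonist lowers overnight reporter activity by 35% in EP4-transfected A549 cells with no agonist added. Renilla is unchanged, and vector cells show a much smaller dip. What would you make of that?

My best bet is that it is suppressing real EP4 signalling driven by endogenous PGE2, which A549 cells make readily. A neutral antagonist would do exactly that. Inverse agonism at overexpressed EP4 comes second, and the small vector dip could reflect native EP4.

1. Wash the cells and pretreat with 1 to 10 µM indomethacin, keeping it present overnight in serum-free or charcoal-stripped medium. If the baseline falls and the antagonist effect disappears, prostaglandin explains it. Add back PGE2 to confirm that the reporter still responds.
2. If inhibition persists, check by ELISA that PGE2 is gone, then titrate both receptor DNA and compound. Saturable inhibition that tracks receptor expression suggests inverse agonism.

Include an unrelated EP4 antagonist and a constitutive firefly control, since unchanged Renilla doesn't exclude firefly inhibition.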